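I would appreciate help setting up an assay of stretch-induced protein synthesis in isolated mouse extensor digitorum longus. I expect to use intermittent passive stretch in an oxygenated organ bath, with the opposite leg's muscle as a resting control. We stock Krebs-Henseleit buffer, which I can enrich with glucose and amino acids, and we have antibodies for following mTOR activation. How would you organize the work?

Begin by ordering high-glucose DMEM, in which stretching this muscle boosts synthesis as well as mTOR activity. Enriching your buffer to 25 mM glucose and 1× MEM amino acids gives you the signaling but no measurable gain in synthesis, for reasons nobody has identified. Your antibodies would report success in either bath, so they cannot choose between them.

Build the assay around the conditions in which the response is established, namely young male mice and intermittent 15% stretch. Incubate both muscles in DMEM at 37 °C, with 95% O₂ and 5% CO₂, and swap in fresh medium each half hour. After an hour of stretching, add ³H-phenylalanine to both baths and continue for 30 minutes more. Measure the radioactivity bound in protein, correct for the amount of protein, and compare the two legs.

Use your antibodies on muscles from that same medium. If you later change the animals or timing, verify the response by labeling again. For now, set up in DMEM and make tracer incorporation your test of whether the assay works.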